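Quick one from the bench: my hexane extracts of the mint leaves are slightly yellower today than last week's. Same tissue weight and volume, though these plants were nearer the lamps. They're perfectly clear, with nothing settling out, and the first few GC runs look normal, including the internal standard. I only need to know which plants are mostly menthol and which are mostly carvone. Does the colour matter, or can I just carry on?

Carry on. The extra yellow is most likely carotenoids, which dissolve readily in hexane and often increase in leaves grown under stronger light. They aren't volatile, so they won't give peaks that interfere with menthol or carvone. Clear extracts, normal chromatograms and a steady internal standard give you no reason to re-extract or add a cleanup.

Light can shift the amount and proportions of the oil, but the menthol or carvone type is genetically determined, so the lamps won't turn one into the other. For sorting the plants, the relative peak areas within each run are all you need:

- Menthol types usually have menthone as well. Young leaves can contain more menthone than menthol, and bright light can change the minor components, so count the two together when making the call.
- Carvone types show a dominant carvone peak, usually with limonene and sometimes dihydrocarvone.
- On a standard nonpolar column, menthone elutes first, then menthol, with carvone comfortably later. If you have no standards, peppermint and spearmint oils diluted about a thousandfold in hexane make handy retention references.

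Pigment does gradually collect in the inlet liner, as with any crude leaf extract. Just change it on your usual schedule, or sooner if menthol starts to tail. Keep the vials tightly capped while they wait, and run the rest as planned.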